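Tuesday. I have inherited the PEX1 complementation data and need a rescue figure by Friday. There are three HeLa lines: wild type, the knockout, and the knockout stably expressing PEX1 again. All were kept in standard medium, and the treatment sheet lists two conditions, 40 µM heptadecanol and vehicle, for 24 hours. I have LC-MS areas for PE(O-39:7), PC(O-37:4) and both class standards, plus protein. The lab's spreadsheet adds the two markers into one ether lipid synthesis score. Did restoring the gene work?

I need to subtract each line's own vehicle background first, since only the increase with heptadecanol counts as synthesis. For each marker, I will calculate (area / class standard area) × standard amount / mg protein, then take labeled minus vehicle.

Can I keep the combined score? I would distrust it if these cells had been fed palmitate. That supplement pulls down labeled ether phosphatidylcholine (PC) in wild type, and in peroxisomal beta-oxidation mutants it restores ether phosphatidylethanolamine (PE) without moving PC. Adding them then blunts the fold recovery and lowers the reference.

Here, though, the rescue comes from a gene, and the sheet lists no fatty acid treatment. Both markers should register the defect and its correction. I will use the spreadsheet as it stands and label the axis in arbitrary units, since species differ in response.

The knockout should sit near zero. If the complemented line rises clearly above it toward wild type across replicates, I can say that PEX1 restored net incorporation. One panel showing the three lines will do for Friday.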